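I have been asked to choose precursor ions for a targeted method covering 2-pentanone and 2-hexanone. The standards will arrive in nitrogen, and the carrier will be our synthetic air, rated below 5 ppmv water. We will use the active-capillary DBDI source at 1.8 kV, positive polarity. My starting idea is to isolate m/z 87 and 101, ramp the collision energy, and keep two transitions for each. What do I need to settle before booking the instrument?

I need to settle the carrier first. Those precursors assume intact MH⁺, but with air this dry both ketones will mostly have fragmented before I apply any collision energy. Picking the tallest peak instead won't help much, because I could end up isolating a small fragment that other compounds share.

I'll put a pure-water bubbler in the carrier line, run it at 850 sccm with about 1100 sccm altogether, and give it at least 8 minutes. Then I'll scan a blank and 2-hexanone from m/z 10, repeat in dry carrier once the signal is steady, and return to humid with every setting untouched. I expect m/z 101 to give way to 45 and 55 and then recover.

I can't name a minimum safe water level, because none has been worked out, so I won't try to get by on a trace. I'll keep concentrations low enough to limit dimers. I'll optimise transitions from m/z 87 and 101 in humid carrier and write that fixed humidity into the method for standards and samples alike.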